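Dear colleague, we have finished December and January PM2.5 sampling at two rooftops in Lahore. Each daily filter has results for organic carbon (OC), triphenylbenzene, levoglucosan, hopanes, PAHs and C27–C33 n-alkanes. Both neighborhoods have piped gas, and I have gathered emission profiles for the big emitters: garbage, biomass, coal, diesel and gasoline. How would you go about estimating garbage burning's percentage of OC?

I would make natural gas the sixth profile in your base chemical mass balance, despite its having no tracer of its own. At perhaps 1–2% of OC, it can still explain substantial PAHs. When it is missing, garbage can absorb them and climb by roughly half, even with triphenylbenzene fitted.

Support for that figure is thin, so repeat the fit with gas removed and everything else fixed. Compare all contributions and the triphenylbenzene residual. Report that run as a sensitivity case, even if it leaves less OC unapportioned with nearly identical R² and χ².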